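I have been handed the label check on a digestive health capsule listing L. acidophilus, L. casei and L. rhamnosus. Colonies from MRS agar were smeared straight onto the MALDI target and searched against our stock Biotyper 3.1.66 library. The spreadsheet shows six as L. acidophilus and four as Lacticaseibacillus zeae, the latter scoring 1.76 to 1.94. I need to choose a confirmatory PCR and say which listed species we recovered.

My instinct is to count those four as L. casei, the closest relative of L. zeae. But with direct smears of supplement colonies on this library, L. zeae at 1.7 to 2.0 most likely means L. rhamnosus. Wouldn't L. rhamnosus match itself, with thirteen reference spectra against one for L. casei? Not reliably, since plentiful entries don't guarantee a match. I'll run L. rhamnosus PCR first, with primers that exclude both relatives. The evidence for this pattern is narrow, so I'll rename nothing until an independent assay agrees.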